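Staining lungs from NF-κB reporter mice is meant to show which cells have switched on inflammation. Endotoxin lights them up. Carbon nanoparticles can leave them blank despite real inflammation, probably because the stain needs a stronger response.

Likewise, an antibody that finds the protein LRRK2 in human immune cells may not distinguish normal mouse cells from knockouts, probably because mice make less. In both cases, a method proven on a large signal turns a small one into zero.

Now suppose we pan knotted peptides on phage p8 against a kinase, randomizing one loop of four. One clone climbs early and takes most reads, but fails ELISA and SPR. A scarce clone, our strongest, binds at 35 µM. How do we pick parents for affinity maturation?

Again we're judging faint signals near a detection limit, where less becomes nothing. ELISA and SPR are our stains, and enrichment, like the inflamed lung, hints at something they miss. Multivalent panning probably captures weaker binding, although fast growth could also explain those reads.

So keep both clones, because the assay-negative one can prove the better parent. Ask whether the confirmed peptide competes with its phage. Make NNK variants at each non-cysteine position, and pan the pool twice, with and without target. If recovery and residue preferences depend on target, fix the original loop and randomize the other three in separate p8 libraries. Move to monovalent p3 only once you have improved clones.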